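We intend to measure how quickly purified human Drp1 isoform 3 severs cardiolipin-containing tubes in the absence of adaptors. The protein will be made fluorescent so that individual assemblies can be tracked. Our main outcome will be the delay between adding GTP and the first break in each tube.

Fluorescence on a tube shows where Drp1 sits, but not whether it works. Alexa 488 maleimide on native cysteines all but erases lipid-stimulated GTP hydrolysis, even when binding survives, so we will avoid it. GFP is detrimental at either end as well.

Since laboratories' findings conflict, each probe will be checked alone, beside a wild-type control, for tube binding and for faster hydrolysis when cardiolipin liposomes are added. N-terminal mEGFP and BODIPY-FL iodoacetamide are possible fallbacks. Once C-terminal mEGFP meets both criteria, we will measure delays using equal parts fusion and unlabeled Drp1.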